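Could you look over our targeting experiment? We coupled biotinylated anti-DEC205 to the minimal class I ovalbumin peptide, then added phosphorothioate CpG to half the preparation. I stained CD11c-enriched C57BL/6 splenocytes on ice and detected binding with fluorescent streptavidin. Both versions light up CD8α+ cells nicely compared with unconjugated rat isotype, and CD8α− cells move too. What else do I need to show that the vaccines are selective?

Each component of these conjugates can bind dendritic cells on its own, even on ice. Your CD8α+ signal probably combines antibody and cargo binding, while the CD8α− shift may be largely cargo. An unconjugated isotype cannot show this.

First, make isotype-peptide and isotype-peptide-CpG with loading similar to your vaccines. These are the essential controls. Run them on both subsets beside the vaccines and cargo-free anti-DEC205. With CpG attached, isotype and vaccine may look almost identical.

Second, titrate everything from about 0.3 to 120 nM. Coupling can move saturation from around 10 to around 90 nM, so 30 nM is a sensible provisional conjugate dose.

Third, add competitors 15 minutes ahead of staining. Use unlabelled anti-DEC205 at 100 µg/ml, free peptide at 15 µM, and non-stimulatory phosphorothioate oligonucleotide at 5 µM. The peptide must be unbiotinylated so that streptavidin ignores it. Include single competitors and mixtures, as an open route can conceal a blocked one.

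Fourth, convert each subset's median fluorescence into a blocked fraction, (unblocked − blocked)/(unblocked − background). The fractions need not total one. If the epitope binds, free peptide should remove most isotype-peptide staining but only some targeted staining.

Fifth, if you see that pattern, fuse full-length ovalbumin genetically to the antibody. A longer peptide is the second choice. Require complete receptor blockade and an isotype near background, then recheck after adding CpG, which can undo the improvement.

Finally, measure uptake and T-cell priming in mice against the matched isotypes. With minimal peptide and CpG, the isotype may even prime better, whereas a targeted fusion with CpG can prime better without greater uptake.

The binding evidence rests on few repeats, so measure your own shifts. Avoid naming MHC class I as the peptide's partner, since that is plausible but untested.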